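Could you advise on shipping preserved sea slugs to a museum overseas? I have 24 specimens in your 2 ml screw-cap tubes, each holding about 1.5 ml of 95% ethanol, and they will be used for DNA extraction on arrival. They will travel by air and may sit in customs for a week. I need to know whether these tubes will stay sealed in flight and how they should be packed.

Screw-cap tubes should stay sealed in flight if the caps have an intact O-ring or gasket. I can't confirm the rating of yours without the product number, so check the specification for ethanol compatibility and a 95 kPa pressure test. To screen for poor seals, weigh a few spares filled with ethanol, leave them on their sides for two days and reweigh. If they lose weight, switch to gasketed transport tubes.

Ethanol is a flammable liquid, but your 36 ml can travel under IATA Special Provision A180 for noninfectious specimens, which allows 30 ml per inner container and 1 litre per package.

1. Replace the ethanol with fresh, undenatured 95%, since water from the slugs dilutes it. Keep the headspace, and aim for at least five volumes of ethanol to one of tissue.
2. Put a pencil label inside each tube, because leaks erase marker ink.
3. Dry the threads, tighten the caps by hand and wrap with Parafilm to discourage loosening.
4. Box the tubes and heat-seal them in a plastic bag. Heat-seal that inside a second bag with enough absorbent for all the liquid.
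5. Cushion everything in a strong outer carton.
6. Write "scientific research specimens, not restricted, Special Provision A180 applies" on both the carton and the air waybill.
7. Attach a specimen list, customs invoice and any collecting, export and import permits, with copies inside.

Confirm acceptance with your shipping office and carrier before booking, as some carriers and postal services refuse ethanol. If A180 isn't accepted, a trained shipper can send them as dangerous goods in excepted quantities.

A week at ambient temperature is fine for DNA in 95% ethanol, so you don't need ice. Have the museum approve the paperwork first, including any Nagoya Protocol documents, and dispatch early in the week. If the animals are large enough, keep a small foot clip from each in case the parcel is lost.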